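Growing predictable tumours in mice is the aim of the B16F10 melanoma method I've been reading. Cells that have been allowed to crowd turn black and establish poorly, however good their viability. They have probably matured into a slower-growing state that goes with them into the animal.

A yeast method makes a related point. The ADH2 promoter works strongly in cultures raised on ethanol, but feebly in minimal-medium cultures that turn to ethanol once their glucose is gone, possibly because protein synthesis is then limited. Both outcomes depend on what the cells have just been through.

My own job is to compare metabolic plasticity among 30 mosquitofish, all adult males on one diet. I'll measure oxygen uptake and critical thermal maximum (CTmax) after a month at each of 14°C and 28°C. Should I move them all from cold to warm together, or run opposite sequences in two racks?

With opposite sequences, one rack would bring a warm past to its cold test, as those cells bring crowding or glucose exhaustion. I can't infer a direction from that. I do know that killifish acclimated and tested warm still have lower metabolism, and about 1°C higher CTmax, after four cold weeks. I therefore suspect that my warm-first fish would show inflated metabolic plasticity.

Since prior cold leaves no detectable mark on warm killifish, I can't count on the racks' errors cancelling. I'll go cold first, measure oxygen uptake before CTmax, and keep constant-temperature controls for drift and retesting. Spare fish run in both orders, compared separately at each temperature, should show whether mosquitofish share the carryover.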